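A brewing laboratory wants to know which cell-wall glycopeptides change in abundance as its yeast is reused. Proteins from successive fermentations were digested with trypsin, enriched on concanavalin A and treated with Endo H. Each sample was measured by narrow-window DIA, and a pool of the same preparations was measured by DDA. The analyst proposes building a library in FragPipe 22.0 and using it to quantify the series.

Build the DDA library as proposed, specifying HexNAc on asparagine (+203.0794 Da) as a variable modification. The justification follows from how a molecule becomes a library entry.

To be quantified, a modified peptide must be identified in DDA, survive export and be matched in DIA. If N peptides are identified, a fraction r is exported and a fraction d of those is matched, then:

Number quantified = N × r × d.

Additional DDA runs raise N, but cannot rescue a modification that the exporter refuses. This matters for intact plasma glycopeptides under FragPipe 22.0's default glyco-N-DIA workflow, where only glycans holding UniMod identifiers pass and r can be little more than one half. There, a direct Byonic search with precursors taken from MS1 avoids export altogether and tends to go much deeper than DIA-Umpire or MSFragger reading DIA as DDA.

Here, however, the samples were treated with Endo H. It cleaves yeast's high-mannose N-glycans within the core, leaving one GlcNAc on each site. That remnant is listed in UniMod as HexNAc. The identifier rule therefore removes nothing, and coverage depends on the ordinary terms N and d. The standard procedure follows.

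1. Search the pooled DDA files against yeast proteins and decoys, allowing the HexNAc remnant and methionine oxidation.
2. Filter to a 1% false discovery rate, and check that assigned sites lie in N-glycosylation sequons.
3. Export the library with its fragment intensities and retention times.
4. Match and quantify the DIA files against it, again at a 1% false discovery rate.
5. Normalize the intensities and compare fermentations, inspecting the chromatographic peaks behind important changes.

If greater depth is needed, fractionating the pool is a sensible investment, because newly identified peptides will reach the library. The resulting values describe the abundance of each occupied site's peptide, combined across the glycans that the enzyme trimmed.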